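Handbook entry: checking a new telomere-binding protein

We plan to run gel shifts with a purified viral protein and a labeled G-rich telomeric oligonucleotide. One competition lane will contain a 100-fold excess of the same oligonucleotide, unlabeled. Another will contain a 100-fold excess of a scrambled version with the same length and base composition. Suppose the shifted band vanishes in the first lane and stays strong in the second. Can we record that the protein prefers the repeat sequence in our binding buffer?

Competition can mislead when both competitors erase the band. Human herpesvirus 6B U94 behaves that way on gels, yet shows a sequence preference when binding is measured directly under other conditions. Such a result calls for comparing affinities for both strands, the duplex and scrambled controls. Here the band survives the scrambled DNA, so the usual reading applies.

1. Run probe alone and probe with protein beside the competition lanes, so that you can identify the complex and its starting intensity.
2. Keep protein, probe, buffer and incubation time the same in the binding reactions, so that only the competitor differs.
3. Mix each competitor with the probe before adding protein, so that neither DNA has a head start.
4. Calculate the fraction shifted as bound signal divided by bound plus free signal, which corrects for uneven loading.
5. Record the buffer and competitor excess, because the conclusion applies to those conditions.

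With the pattern described, report that the protein prefers the G-rich repeat to its scrambled counterpart in this buffer. That claim needs no further assay.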